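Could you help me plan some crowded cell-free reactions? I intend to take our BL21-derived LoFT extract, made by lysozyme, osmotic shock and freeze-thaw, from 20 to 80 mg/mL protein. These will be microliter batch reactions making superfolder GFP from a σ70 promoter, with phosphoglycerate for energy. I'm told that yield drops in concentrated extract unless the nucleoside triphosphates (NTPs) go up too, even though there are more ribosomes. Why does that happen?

The optimal NTP level does rise with extract concentration, and standard levels leave dense reactions making less than dilute ones. The leading explanation is that more extract burns through nucleotides sooner, until too little adenine nucleotide remains to keep energy regeneration going. It is also conceivable that added NTPs help by tying up excess free magnesium.

Phosphoglycerate has its own optimum, so don't simply borrow the doubling that suits creatine phosphate. Here is my plan.

1. Define 1× as 1.0 mM each ATP and GTP plus 0.67 mM each CTP and UTP.
2. At 80 mg/mL final protein, excluding RNA, run 1× through 6× in unit steps.
3. Add a 20 mg/mL benchmark at 1×, and a dense 1× reaction with less magnesium to see whether that alone recovers the yield.
4. Quantify GFP against purified standards on SDS-PAGE without boiling, since dense extract autofluoresces.

Adopt the lowest NTP level that gives the top yield for your crowded work. Leave dilute reactions at 1×, because more inhibits them.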